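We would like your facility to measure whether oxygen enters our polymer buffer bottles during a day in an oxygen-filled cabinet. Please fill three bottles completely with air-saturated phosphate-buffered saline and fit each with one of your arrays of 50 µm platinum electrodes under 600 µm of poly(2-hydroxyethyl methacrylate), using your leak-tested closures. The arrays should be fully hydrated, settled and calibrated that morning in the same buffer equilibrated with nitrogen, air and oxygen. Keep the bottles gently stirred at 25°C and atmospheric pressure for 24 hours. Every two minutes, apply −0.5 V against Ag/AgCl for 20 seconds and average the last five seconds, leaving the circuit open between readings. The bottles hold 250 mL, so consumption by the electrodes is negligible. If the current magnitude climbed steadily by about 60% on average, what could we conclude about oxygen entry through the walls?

Taken as oxygen, a 60% rise would mean going from about 21% to 34% of saturation with the pure gas, or roughly 40 micromoles entering each bottle. That is plausible for some polymers over a day. However, the current depends on the electrode's active area and on transport through the hydrogel as well as on oxygen, so this reading requires the sensitivity to stay constant for 24 hours.

Several alternatives are small. The closures are leak-tested, complete filling removes any headspace, and temperature and pressure are fixed. The coating is thick relative to the electrodes, which makes them insensitive to stirring, and prior hydration deals with initial swelling. Incomplete recovery of oxygen between pulses would lower the current, so it cannot explain a climb.

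What does repeated measurement do to the sensor itself? Each array receives 720 pulses, totaling four hours of oxygen reduction. Consumption is negligible for the bottle, but the reaction produces hydroxide and some peroxide directly beneath the gel, where buffer is replenished slowly. Repeated exposure could swell or loosen the polymer next to the platinum, while switching between polarization and open circuit could alter the metal's activity. Most of a microelectrode's diffusion resistance lies close to its surface, so even a local change could raise the current considerably at constant oxygen. That would accumulate steadily, just as permeation would. The morning calibration cannot detect it, and three arrays given identical pulses could all drift together.

The facts do not establish that such drift occurs, but they allow it to account for none, some or all of the rise. An identical array pulsed on the same schedule in a sealed glass bottle, with the same buffer and closure in the same cabinet, would show how much climb occurs without permeable walls.

The 60% rise alone would therefore establish neither the amount of oxygen entry nor that it happened. The facility should add the glass control and recalibrate every array afterward, attributing to the walls only the corrected rise beyond that seen in glass.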